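Is the most natural setup always the best place to test a mutant? Consider the proteins that distribute plasmids when bacteria divide. Encoded next to the DNA site they act on, feeble variants can keep a plasmid almost perfectly stable. Encoded on a separate plasmid, they allow heavy losses. Nobody knows why, but a lifelike arrangement can evidently tolerate damage that an artificial one exposes.

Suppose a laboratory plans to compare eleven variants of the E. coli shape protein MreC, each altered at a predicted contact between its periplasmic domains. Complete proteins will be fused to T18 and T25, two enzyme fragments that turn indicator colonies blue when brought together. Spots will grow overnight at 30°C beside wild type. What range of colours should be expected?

This design also tests damaged parts only in their native surroundings, where a remnant of activity may be enough. The anchored protein resembles the gene beside its DNA site, and blue colonies resemble stable plasmids, though the mechanisms need not match. All eleven could look like wild type, making important contacts seem irrelevant. Confinement to the membrane may saturate the reporter, or other proteins may hold the fusions together.

To see the defects, take MreC out of its natural place. Use residues 33–367, which lack the anchor, and add no export signal, so that the domain remains in the cytoplasm. Put the fragments on its N-terminus and each mutation in both fusions. With wild type strongly blue, look for pale variants, and check by immunoblot that their proteins are still there.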